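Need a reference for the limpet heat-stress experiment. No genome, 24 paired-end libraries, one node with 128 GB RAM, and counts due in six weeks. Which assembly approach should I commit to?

Commit to a single Trinity assembly from a normalised subset of libraries, then quantify all 24 against it. That should take days and fit your node, though memory may be tight.

1. Trim with fastp and confirm strandedness.
2. Choose four to six libraries covering control, heated and recovery conditions, if sampled, and every tissue. Use as few animals as possible, because limpet heterozygosity fragments and duplicates contigs.
3. Assemble roughly 100 to 200 million pairs with default normalisation, --max_memory 100G and about 16 threads, setting --SS_lib_type if stranded. Allow around 1 TB of scratch space.
4. Aim for metazoan BUSCO completeness above 90% and mapping above 80%, including libraries left out of the assembly.
5. Quantify the full, unnormalised libraries with Salmon and group contigs with Corset for gene-level counts. Inspect HSP70 clusters individually, since similar paralogues can respond differently.
6. Annotate with TransDecoder and DIAMOND, flagging algal and microbial contigs.

If Trinity runs out of memory or has not finished within a week, switch to rnaSPAdes, which is generally faster and lighter. If you build both, avoid choosing on one score: RSEM-EVAL tends to tolerate duplication and TransRate fragmentation. This varies between datasets, so check both scores and, if BUSCO completeness is similar, keep the less duplicated assembly. Merging several assemblers is worthwhile mainly if you later need full-length genes. Aim to freeze the reference by week three, leaving time for one rerun.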